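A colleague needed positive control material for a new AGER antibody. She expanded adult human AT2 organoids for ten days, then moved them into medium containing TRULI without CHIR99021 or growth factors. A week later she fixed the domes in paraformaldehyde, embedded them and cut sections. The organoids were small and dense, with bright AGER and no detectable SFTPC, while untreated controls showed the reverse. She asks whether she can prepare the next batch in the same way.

Combining withdrawal with LATS inhibition causes trouble when adult organoids must yield living single cells, because they can become unhealthy and resist gentle dissociation. For that purpose, the inhibitor belongs in complete expansion medium. Her organoids, however, are fixed whole and sectioned, so no cell has to survive digestion. She needs strong marker expression, which her medium supplies, and keeping the growth factors would only leave more AT2 cells in her positive control. She should repeat the preparation unchanged and continue staining untreated and secondary-antibody-only sections alongside it.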